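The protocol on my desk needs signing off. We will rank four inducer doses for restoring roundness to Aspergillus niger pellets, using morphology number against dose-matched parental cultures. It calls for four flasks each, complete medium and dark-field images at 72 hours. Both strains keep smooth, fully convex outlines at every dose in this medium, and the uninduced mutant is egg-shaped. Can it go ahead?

One score stands for two properties here, so I should ask whether a change in one could erase a change in the other. Morphology number rises as pellets get rounder and falls as they lose solidity. When normal hyphae grow back in patches, the resulting notched outline can wipe out the credit for improved roundness.

But solidity is area divided by convex hull area, and our outlines are convex throughout. It will stay at essentially 1, leaving nothing to offset aspect ratio. The score will follow roundness, which is what we want to rank. I'll approve the protocol as written and order the doses by their morphology number gap from the parent.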